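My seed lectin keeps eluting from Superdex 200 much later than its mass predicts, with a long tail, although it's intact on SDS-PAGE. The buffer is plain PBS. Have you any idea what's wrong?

Your lectin is probably binding the column. Superdex is made of dextran and agarose, so glucose/mannose binders in particular, and some galactose binders, elute late and tail.

Add a competing sugar to both sample and PBS, and equilibrate with two column volumes. Use 0.2 M methyl alpha-mannoside or glucose for the first type, or 0.1 to 0.2 M galactose or lactose for the second. An earlier, sharper peak confirms it. Dialyse the sugar out before activity assays.

If nothing changes, try 0.5 M NaCl to suppress ionic adsorption. Worse tailing in high salt suggests hydrophobic sticking, which 5 to 10% glycerol may ease. If you mainly need the oligomeric mass, SEC-MALS gives it regardless of elution position.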